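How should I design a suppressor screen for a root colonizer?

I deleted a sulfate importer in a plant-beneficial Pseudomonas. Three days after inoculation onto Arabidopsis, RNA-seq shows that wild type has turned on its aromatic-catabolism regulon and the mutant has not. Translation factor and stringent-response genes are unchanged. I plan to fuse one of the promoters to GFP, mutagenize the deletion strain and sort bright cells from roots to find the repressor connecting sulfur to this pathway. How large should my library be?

Before sizing the library, find out whether your mutant can turn on anything on day three. A living but quiescent cell misses whatever wild type induces on roots, and knocking out a repressor would not make that cell bright. Your unchanged marker genes cannot settle this, since sequencing reports proportions of RNA and does not measure ongoing synthesis.

First, put a fluorescent reporter under an unrelated inducer, such as anhydrotetracycline, into both strains and check induction in broth. Constitutive GFP will mislead you because old protein lingers.

Next, inoculate seedlings. Pulse one batch soon after colonization and another on day three, each alongside vehicle-treated plants. Use the shortest exposure that clearly lifts wild type above vehicle. Keep the early batch even if plants are scarce, because it establishes that inducer delivery and the reporter work in the mutant on roots.

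Identify all bacteria with a separate label, set the cutoff from vehicle samples, and divide positive cells by total cells in each biological replicate. Judge this against wild type of the same age, since only a minority may light up. Plate parallel samples too, as dead bacteria are also dark.

If viable mutants respond early and fail on day three, they have become quiescent, and I would shelve the screen. If they still respond, specific regulation or a different local environment deserves investigation. If wild type stays dark, the assay tells you nothing.

Two checks follow. If the regulon has a known repressor, delete it in both backgrounds and measure a target transcript in broth and on roots. A double mutant that is derepressed in broth but low on roots clears that repressor. Then supply usable sulfur and, separately, restore the importer. Recovery of growth and expression implicates shortage without proving a regulatory connection.

Support for this effect comes from one species in cultured macrophages, so on roots it is a possibility to test.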